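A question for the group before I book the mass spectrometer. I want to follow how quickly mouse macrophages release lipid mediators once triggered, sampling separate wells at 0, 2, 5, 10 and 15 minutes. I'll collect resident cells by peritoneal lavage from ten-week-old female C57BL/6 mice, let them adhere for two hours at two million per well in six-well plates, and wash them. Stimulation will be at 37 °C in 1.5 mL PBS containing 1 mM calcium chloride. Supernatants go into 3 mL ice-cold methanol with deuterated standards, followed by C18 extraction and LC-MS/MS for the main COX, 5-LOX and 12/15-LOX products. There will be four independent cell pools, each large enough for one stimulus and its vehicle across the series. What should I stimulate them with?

Your first stimulated sample is at two minutes and your last at fifteen, so the trigger has to reach all the cells within seconds and drive all three pathways. LPS won't do that, since most of its prostaglandin output develops over hours and it is a poor leukotriene trigger alone.

Zymosan is the natural choice for resident peritoneal cells, but it has to land first. Your 1.5 mL over about 9.6 cm² is 1.6 mm deep. Assuming particles settle at around 1 µm per second, clearing that depth takes over 25 minutes. Nearby particles arrive sooner and spinning would help, but your early points would still mix delivery and engagement with synthesis. ATP is fast, although its response can be brief and weighted towards prostanoids. Adding arachidonic acid would bypass the release of endogenous substrate, which is part of what you are timing.

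That leaves calcium ionophore, which mixes in immediately and activates cytosolic phospholipase A₂ and 5-LOX while supplying substrate to COX-1 and 12/15-LOX, both already present in these cells. Is your buffer adequate? Its 1 mM calcium is about ten thousand times the resting cytosolic level, and the lack of magnesium or glucose should matter little over fifteen minutes. With no albumin to bind the ionophore, a low dose should suffice and limit injury. Signal should be ample too: even an assumed 0.1 ng of a product per well puts 10 pg on the column if you inject a tenth, which is typically measurable.

The cost is that ionophore bypasses receptors, so you will measure how fast the cells can release mediators once calcium rises. That fits your question, and with cells for only one stimulus I am fairly confident it is the best use of them. Use A23187 at 1 µM, added in prewarmed buffer, with a matched 0.1% DMSO vehicle.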